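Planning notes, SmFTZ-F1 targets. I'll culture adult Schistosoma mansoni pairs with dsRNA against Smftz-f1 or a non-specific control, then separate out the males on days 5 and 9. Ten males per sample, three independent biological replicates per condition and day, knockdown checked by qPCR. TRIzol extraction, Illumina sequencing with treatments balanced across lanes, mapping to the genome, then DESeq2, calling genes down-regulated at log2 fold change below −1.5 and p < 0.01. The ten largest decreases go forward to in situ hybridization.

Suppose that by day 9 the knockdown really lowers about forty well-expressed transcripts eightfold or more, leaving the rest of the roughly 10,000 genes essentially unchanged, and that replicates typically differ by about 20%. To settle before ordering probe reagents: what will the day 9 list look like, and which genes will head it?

The expected signal can first be set against the noise. With 20% variation and three replicates per group, the standard error of a well-expressed gene's log2 fold change is roughly 0.24. An eightfold decrease is −3, about twelve standard errors from zero and six beyond the cutoff. At an assumed 20 million reads per library, a transcript with 1,000 control counts still has about 125 after knockdown, so reads do not run out. Essentially all forty should pass.

Multiple testing is the obvious concern, since an unadjusted p < 0.01 across 10,000 genes admits roughly 100 by chance, half of them decreases. However, an unchanged, well-expressed gene would also have to stray six standard errors to reach −1.5, and twelve to rival the real changes. That is negligible, and balancing the lanes removes the main route to a systematic sequencing artefact.

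Barely expressed genes are noisier, because a few control reads against none after knockdown can give a large ratio. DESeq2 assigns these ratios large standard errors, so few pass. If 1,000 to 2,000 genes are this sparse, a rough expectation is a handful of chance entries. An occasional one could rank high on raw fold change, but its tiny counts and marginal p-value would distinguish it from the forty strong responders.

The day 9 list should therefore contain about forty real decreases, perhaps with a few low-count extras, and be headed by the most strongly depleted real transcripts, at log2 fold changes of −3 or below. Their exact order will be uncertain where effects are similar. Smftz-f1 itself need not lead, and the responders may be direct or indirect targets. Ordering reagents for ten probes is justified, with a glance at counts or shrunken fold changes when choosing the sequences.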